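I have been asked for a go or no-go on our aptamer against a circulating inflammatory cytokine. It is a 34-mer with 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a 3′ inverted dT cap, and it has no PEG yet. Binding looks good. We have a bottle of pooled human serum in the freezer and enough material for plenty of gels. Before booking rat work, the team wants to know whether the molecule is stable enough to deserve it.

My first instinct is to incubate it in our pool and pass it if the half-life exceeds 24 hours, but that verdict would depend on which bottle we happened to buy. A heavily modified aptamer's half-life can differ more than tenfold between human sera. An aggressive serum can fail even an approved drug's oligonucleotide, while a gentle one makes good and mediocre molecules look alike. Above all, I need several sera and a clinically validated aptamer running beside ours. Unmodified RNA disappears too quickly to provide a scale.

I will get at least three independent human sera, none heat-inactivated, and keep them separate. I will add rat serum, though it cannot predict the human result. My benchmark will be the pegaptanib oligonucleotide, capped and unPEGylated like ours. I will use it first to rank the sera, then freeze aliquots of the most reactive for later designs.

Both molecules go into every serum at 37 °C, at identical concentrations and serum fractions. I will sample at 0, 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours, adjusting until several points bracket each half-life. For time zero, I will quench the serum before adding aptamer.

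From denaturing PAGE, I will fit the full-length fraction to exp(−kt) and take 0.693/k as the half-life, giving a lower bound if over half survives to the end. Each serum gets its own ratio of candidate to benchmark half-life. If neither decays, ranking them needs a harsher serum.

I will recommend proceeding if ours at least equals the benchmark in reactive serum, lasts long enough for its purpose in ordinary sera, and still binds afterward. Close calls get independent repeats, and a reproducible deficit means redesign, since PEG is unlikely to repair it. This is an unvalidated working rule, and pegaptanib is an eye drug, so circulation time must still be measured in the rats.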